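Have you ever wondered why tissue engineers hold back a treatment that works? To make vessels on a chip resemble a tumour's, they feed them medium from tumour cultures. About one-third is enough. Higher proportions keep raising tumour markers, but the networks, probably overstimulated, no longer carry fluid dependably. A stimulus can go on increasing one response while spoiling the useful one.

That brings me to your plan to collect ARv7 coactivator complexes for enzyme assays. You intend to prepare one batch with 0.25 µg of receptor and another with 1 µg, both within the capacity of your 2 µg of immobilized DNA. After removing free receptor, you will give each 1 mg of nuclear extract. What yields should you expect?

You too are raising one input and counting on a later outcome to follow. Loaded receptor is your marker, whereas recovered coactivator is your working vessel. I wouldn't expect fourfold more, and with ARv7 the larger input may well give less. The analogy can't say why. Receptor leaving the beads might keep coactivators in solution, but that remains a guess.

Please allow that more factor can cost you coactivator, even with vacant DNA and free receptor removed. Before collecting batches, run the complete pulldown with no factor and with doublings from 0.06 to 4 µg. Blot for a known coactivator, and use the least receptor that gives nearly the maximum. Do this afresh for full-length receptor, whose best input can be several-fold higher despite similar DNA binding.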